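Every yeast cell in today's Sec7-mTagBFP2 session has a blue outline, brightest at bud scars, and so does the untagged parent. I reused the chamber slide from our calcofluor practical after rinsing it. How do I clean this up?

That is almost certainly leftover calcofluor. It stains chitin, especially at bud scars, shows up in the BFP channel, and can survive a rinse.

Use a new chamber slide with fresh cells, medium and concanavalin A, if you coat. Cells already stained won't wash clean. Wipe the objective and stage insert, and keep the old slide for calcofluor work.

First, image the untagged parent straight from its culture on a new slide and coverslip at today's settings. If the outline is gone, you're set. If it persists, replace any buffers or tubes shared with the practical and regrow from the plate.

Sec7 should appear as several cytoplasmic puncta per cell. Repeat today's session, since the spectra overlap too much to filter the dye out.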